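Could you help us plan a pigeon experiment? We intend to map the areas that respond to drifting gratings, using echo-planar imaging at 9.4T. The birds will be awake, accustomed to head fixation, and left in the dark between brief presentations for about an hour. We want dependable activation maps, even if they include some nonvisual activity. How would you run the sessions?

Begin by filming the eyes with gratings alone, because pigeons accustomed to restraint can appear to fall asleep. If yours do, try water. Drinking barely affects head motion or image quality with single-shot RARE at 7T, but in echo-planar imaging a moving jaw can disturb the field despite a stationary head. With ethical approval, withhold water overnight and pilot 0.2 ml per grating, comparing distortion and temporal signal-to-noise against rest. If the images hold up and the eyes stay open, proceed and label the maps "gratings plus water." Otherwise, use unrewarded viewing with eye monitoring.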